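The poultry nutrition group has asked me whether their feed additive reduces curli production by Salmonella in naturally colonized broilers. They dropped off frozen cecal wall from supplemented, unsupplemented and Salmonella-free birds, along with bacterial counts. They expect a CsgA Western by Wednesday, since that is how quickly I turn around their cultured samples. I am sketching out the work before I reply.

These are tissue samples, so my usual single acid treatment could leave curli in the wells, and I might credit the additive for an empty lane. Wednesday will have to slip. I will give the SDS-insoluble pellets three cycles, each comprising fresh 90% formic acid in the hood, one hour at −80°C and 24 hours in our acid-safe freeze-dryer. My membrane must cover wells, dimer and monomer, and well-only signal means more cycles. Chicken tissue is untested, so I will first compare zero, one and three cycles for movement into bands.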